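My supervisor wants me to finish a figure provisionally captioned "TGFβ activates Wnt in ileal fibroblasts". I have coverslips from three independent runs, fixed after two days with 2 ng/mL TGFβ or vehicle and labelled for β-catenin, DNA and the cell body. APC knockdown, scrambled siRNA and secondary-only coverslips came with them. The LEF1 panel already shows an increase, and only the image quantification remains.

That caption has to wait. TGFβ can push up LEF1 and every pool of β-catenin, even the so-called active one, without canonical activation. A fuller cell has a brighter nucleus, so each cell needs its own internal reference.

My reference will be the cytoplasm, meaning the cell mask with the nucleus removed. After subtracting the corresponding secondary-only background from each compartment's mean, I'll divide nuclear by cytoplasmic signal. Each run contributes one summary per condition, paired with its control, and the figure gets both intensities plus the ratio.

APC knockdown ought to increase nuclear signal and ratio together. If TGFβ does too, the caption gains support. If it brightens both compartments with an unchanged or slightly lower ratio, I'll rewrite it as "β-catenin accumulates without nuclear enrichment". Any change in spreading means rechecking with a perinuclear ring.

Not every lab sees the same TGFβ response, and weak activation might slip past this measurement. I'll propose a serum-matched TOP/FOP assay to test whichever caption survives.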